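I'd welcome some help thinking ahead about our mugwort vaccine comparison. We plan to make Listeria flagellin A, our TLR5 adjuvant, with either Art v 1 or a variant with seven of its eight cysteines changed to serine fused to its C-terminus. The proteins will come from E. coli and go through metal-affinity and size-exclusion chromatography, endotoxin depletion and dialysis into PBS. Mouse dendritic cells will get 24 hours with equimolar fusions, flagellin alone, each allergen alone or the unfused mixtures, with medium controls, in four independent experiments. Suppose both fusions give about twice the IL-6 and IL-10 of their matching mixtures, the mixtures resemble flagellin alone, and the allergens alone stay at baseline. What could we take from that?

You could conclude that linking either allergen to flagellin roughly doubles dendritic cell IL-6 and IL-10 output at this dose, and that the gain does not need Art v 1's native disulfide bonds.

The controls support this well. The allergens are inactive alone and add nothing when mixed with flagellin, so the advantage depends on physical attachment. The variant cannot form the normal disulfides, yet it performs equally well.

Fusion could in principle misfold flagellin or mask its TLR5-binding site, but that would weaken the response. Both fusions outperform the same molar amount of free flagellin, so lost activity cannot explain your result. If fusion instead improves receptor engagement, uptake or stability, that is part of the effect you are measuring, although these data would not tell you which is responsible.

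Both constructs merit taking forward. I would next test whether the treated dendritic cells reduce Th2 cytokines from allergen-specific T cells, and compare IgE binding, since equal stimulation with less IgE recognition would favour the variant.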